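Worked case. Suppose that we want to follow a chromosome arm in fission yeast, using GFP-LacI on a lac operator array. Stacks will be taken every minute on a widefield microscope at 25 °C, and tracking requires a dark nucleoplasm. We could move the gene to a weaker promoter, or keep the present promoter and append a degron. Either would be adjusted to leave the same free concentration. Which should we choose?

The options reach one concentration by different means: one makes fewer molecules, while the other shortens their lives. That distinction matters whenever a molecule would otherwise sit on its target for a long time. If it can be degraded in place, its stay ends early, and the apparent dissociation constant rises by the factor 1 + kdeg/koff, where kdeg and koff are the rate constants for degradation and dissociation.

LacI dissociates slowly, so the degron could thin out the label on the array. We would obtain the dark nucleoplasm but risk losing the spot that we meant to track. In budding yeast, the penalty at about 100 nM free protein can be around fifteenfold. Turnover is the probable cause, although the tag may also hinder binding. For fission yeast, this is grounds for suspicion and supplies no figure.

Choose the weaker promoter and stable protein, because matching the free pool does not guarantee matching occupancy. Image cells across a range of expression at fixed settings, and use the lowest level at which spot intensity has nearly stopped rising. To settle whether the degron is costly in this organism, compare both constructs at equal nuclear background, below that plateau. If it is, its spots should be dimmer.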